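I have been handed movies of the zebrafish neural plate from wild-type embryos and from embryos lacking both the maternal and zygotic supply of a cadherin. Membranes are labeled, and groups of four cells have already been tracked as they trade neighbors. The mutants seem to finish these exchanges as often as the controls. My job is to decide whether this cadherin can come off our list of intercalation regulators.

Each tracked exchange comes from a contest in which one contact shrinks and another replaces it. The winner can depend on relative adhesion, so removing the cadherin everywhere might weaken every contact and leave the outcome unchanged. Tracking more of these embryos would not reveal that.

I need mutant cells beside normal ones. I will transplant a few labeled cells from the same mutant line into wild-type hosts, with wild-type donors as a handling control. For each quartet, I will note whether the mutant cells are separating, meeting, or bordering the group, and whether one or both of each pair are mutant. These classes must stay separate, because harmless positions would dilute a sensitive one.

Once control exchanges finish, I will divide failed exchanges by quartets scored in each class, then compare with all-host quartets and the full mutant. Extra failures in mixed groups would suggest sensitivity to unequal adhesion, without proving that embryos normally use such differences. The idea rests on limited fly retina evidence, so the transplants are my check on whether it holds in fish. Meanwhile, the cadherin stays on our list.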